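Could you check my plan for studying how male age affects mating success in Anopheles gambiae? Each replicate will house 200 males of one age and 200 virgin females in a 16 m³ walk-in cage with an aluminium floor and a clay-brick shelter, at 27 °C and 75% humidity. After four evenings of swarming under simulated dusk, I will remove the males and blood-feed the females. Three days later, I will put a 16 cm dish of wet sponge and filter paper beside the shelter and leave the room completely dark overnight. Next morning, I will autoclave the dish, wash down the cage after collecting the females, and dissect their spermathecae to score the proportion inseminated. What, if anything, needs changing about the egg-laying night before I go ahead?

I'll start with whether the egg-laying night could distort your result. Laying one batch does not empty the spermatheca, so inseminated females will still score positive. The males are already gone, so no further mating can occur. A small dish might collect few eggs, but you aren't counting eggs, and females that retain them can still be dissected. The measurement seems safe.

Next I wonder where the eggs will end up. In a cage this large, some could land on the floor or bricks. Would that change any number you record? Your numerator is the females with sperm in the spermatheca, and your denominator is the females dissected. A mated female counts as positive whether she lays on the paper, lays on the aluminium or holds her eggs. An unmated female counts as negative even if she drops a few infertile ones. Since you collect the females from the cage itself, finding the dish is not a condition for entering the sample.

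Egg placement would matter if you were using dish counts to compare fertility between male ages. Here the dish goes uncounted into the autoclave, and the cage is washed that same morning, so attracting more eggs to the paper would add nothing to the comparison.

I would change nothing about the egg-laying night. Leave the room dark, put the dish beside the shelter, and collect and dissect the females as planned. I am confident that where they lay will not alter the proportion inseminated.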